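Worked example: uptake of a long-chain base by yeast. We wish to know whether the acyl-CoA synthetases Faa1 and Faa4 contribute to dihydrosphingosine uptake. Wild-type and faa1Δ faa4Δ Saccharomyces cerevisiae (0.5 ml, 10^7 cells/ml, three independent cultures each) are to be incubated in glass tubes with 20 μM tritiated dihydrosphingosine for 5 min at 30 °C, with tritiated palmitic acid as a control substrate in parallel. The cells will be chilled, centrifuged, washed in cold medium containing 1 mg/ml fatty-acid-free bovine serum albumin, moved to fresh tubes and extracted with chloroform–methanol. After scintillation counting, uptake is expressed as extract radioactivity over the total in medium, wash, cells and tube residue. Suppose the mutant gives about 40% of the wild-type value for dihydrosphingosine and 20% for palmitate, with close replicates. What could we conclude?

We could conclude that Faa1 and Faa4, one or both, are needed for normal dihydrosphingosine uptake. Removing them lowers uptake over 5 min by about 60%, and the remaining 40% represents entry or binding that does not require them.

The palmitate control behaves as it should. These are the main synthetases supporting long-chain fatty acid uptake in yeast, so the fall to 20% confirms that the mutant has the expected defect and that the assay detects it. Close replicates from independent cultures make chance an unlikely explanation for either difference.

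We might wonder whether a lipid this sticky is being counted simply because it clings to the tubes or the cells. The procedure deals with this well. The albumin wash removes loosely bound lipid, the transfer to fresh tubes leaves behind label adsorbed to the glass, and dividing by the total recovered radioactivity corrects for differences in the amount added. Any surface label that survives the wash should be similar in the two strains, so it would make them look more alike. For example, if background accounted for 10 of the wild type's 100 units, the true mutant value would be 30/90, or about 33%. Such a background would mean that we had slightly underestimated the defect.

The measurement is of net uptake, and it does not specify how the proteins help. Palmitate is converted directly to its CoA ester, whereas dihydrosphingosine has no carboxyl group and cannot be activated in that way without first being degraded. We therefore need not assume that the two substrates share a mechanism. Testing the single deletions would show how the two proteins divide the work.

Our original question is answered: Faa1 and Faa4, taken together, contribute substantially to dihydrosphingosine uptake, although the dependence is less complete than it is for palmitate.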